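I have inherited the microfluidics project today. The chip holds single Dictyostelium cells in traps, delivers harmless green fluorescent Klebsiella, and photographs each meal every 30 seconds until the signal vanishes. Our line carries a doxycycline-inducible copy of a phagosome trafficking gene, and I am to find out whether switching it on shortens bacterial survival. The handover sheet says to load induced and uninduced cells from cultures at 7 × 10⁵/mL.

Trapping cells won't create room for a speedup when uninduced ones already finish in 3–5 minutes. I need a slower baseline, and growth to 2–5 × 10⁶/mL may provide it. That observation comes from a single strain pairing, so I'll test uninduced cultures on the chip and fix the lowest density giving a half-life of 15–20 minutes with movement and ingestion intact. Both arms must reach that same density, because if induction slows growth, sparser cells could masquerade as better killers. My answer will cover dense cultures only.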